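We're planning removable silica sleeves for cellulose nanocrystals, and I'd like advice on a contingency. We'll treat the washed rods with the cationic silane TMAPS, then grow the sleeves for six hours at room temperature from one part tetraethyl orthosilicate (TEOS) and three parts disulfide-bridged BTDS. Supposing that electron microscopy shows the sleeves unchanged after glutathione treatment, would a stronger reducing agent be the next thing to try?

Before changing how you break the sleeve, consider that it forms from two substances reacting side by side. What ends up bearing the load may depend on which reacts sooner. A compact molecule probably assembles a complete mesh while most of a cumbersome one is still in the liquid.

If TEOS makes that mesh, there may be no disulfides holding your sleeves together. Stronger reductants would fail as well, and you might abandon a workable chemistry. Coatings on DNA origami crystals can resist glutathione with just one TEOS to five BTDS. That isn't seen uniformly across labs, and cellulose could behave otherwise, so treat it as a possibility to test.

I would next replace all the TEOS with BTDS, raising both dose and time. For scale, individual origami need a 125-fold excess of BTDS per nucleobase and four days, against 15-fold and six hours for TEOS. Start with roughly eight times the moles you'd use for plain TEOS, allow four days, and adjust until the sleeves are continuous.

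Compare these with the blended sleeves after three hours with and without fresh 10 mM glutathione. Silica can remain after protection has gone, so also measure access to the core, for example by cellulase digestion. A working sleeve should admit the enzyme only after reduction.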